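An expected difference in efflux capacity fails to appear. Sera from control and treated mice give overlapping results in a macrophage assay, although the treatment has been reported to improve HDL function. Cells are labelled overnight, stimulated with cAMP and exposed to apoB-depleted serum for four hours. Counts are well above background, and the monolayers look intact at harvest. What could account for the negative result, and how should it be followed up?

Most likely, the assay is not sensitive to what the treatment changes. Good counts and intact cells do not prove ABCA1 induction, and excess serum can flatten differences. Test both on one plate, using apoA-I at 10 µg/mL and pooled sera from each group at 0.5, 1, 2 and 4%, with and without cAMP.

If apoA-I efflux does not rise severalfold, replace the cAMP analogue and try fresh J774 cells. If serum efflux plateaus, repeat lower on the curve.

Even in well-induced J774 cells, ABCA1 may supply only about a tenth of efflux to apoB-depleted mouse serum, so totals can hide a change in it. Check by comparing plus-cAMP minus no-cAMP efflux for each mouse, at least in triplicate.

Next, consider the particles. Larger HDL favours ABCG1 or SR-BI, so try cells expressing those, and compare whole serum because PEG can remove apoE-rich HDL.

Also confirm that the treatment worked in these mice. If it did, and the confidence interval excludes the reported effect on the same endpoint, accept the negative result.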